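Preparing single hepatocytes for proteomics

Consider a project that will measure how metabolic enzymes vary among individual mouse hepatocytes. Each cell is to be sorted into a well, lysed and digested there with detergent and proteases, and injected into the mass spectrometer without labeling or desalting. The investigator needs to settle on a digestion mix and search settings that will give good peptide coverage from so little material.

One-well protocols commonly omit both reduction and alkylation, but any peptides left in disulfide bonds are invisible to ordinary searches. In manually digested single HeLa cells, cysteine peptides go undetected under these conditions. Dithiothreitol (DTT) restores their detection with no alkylating agent, and total precursors rise by about a fifth. Protein counts rise less.

That gain is not established for hepatocytes, and results vary among laboratories, so the project should begin with a check. Place hepatocytes of similar size on one plate, digest some with DTT and some without, and randomize the injections. With matching between runs disabled, compare the numbers of cysteine-containing precursors, all precursors and proteins.

A workable DTT concentration is 250 µM in the digestion mix. After the usual incubation, add 1 µL of 1.5% formic acid per roughly 4 µL of digest, hold the samples cold and inject them directly. Always search these samples with unmodified cysteine, since fixed carbamidomethylation assumes a mass addition that the peptides lack. The starting protocol for the hepatocytes should therefore include DTT and omit only alkylation.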